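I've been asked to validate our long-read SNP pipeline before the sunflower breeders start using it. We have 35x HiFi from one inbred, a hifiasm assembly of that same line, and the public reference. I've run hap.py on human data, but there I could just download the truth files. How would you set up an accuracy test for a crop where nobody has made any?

I'd build the truth set from your hifiasm assembly.

1. Check it with Merqury, ideally using Illumina reads, aiming for about QV 50 or better.

2. Align it to the reference with dipcall to get a VCF and confident BED. For a homozygous line, supply the primary assembly as both haplotypes. Sunflower divergence may require relaxing the preset to asm20.

3. Map the reads back to the assembly, and exclude regions with residual heterozygosity or abnormal depth, lifting those intervals to reference coordinates.

4. Run your pipeline against the public reference and score it with hap.py, using vcfeval and that BED. Report genes and repeats separately, plus the fraction of the genome assessed.

5. Inspect about 50 disagreements in IGV, since some will be truth errors, then repeat at the breeders' intended coverage.

6. If false SNPs cluster, suspect reads from sequence the reference lacks, which can map confidently to repeats inside your BED. Simulate reads from your assembly, then call using all of them and using only those originating mostly in one-to-one regions. If filtering restores precision, test a closer reference or stricter masks. Repeat-aware Winnowmap2 may score below minimap2 here, so compare before switching.

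The assembly and calls share reads, so scores will be optimistic. Independent short reads or KASP assays on about 100 SNPs provide a useful check. Calling against the line's own assembly is a cheap negative control and should yield almost nothing, but can't reveal that mismapping.

An inbred won't test heterozygous calls, so if the breeders need those, mix in reads from a second assembled inbred to make a synthetic F1.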